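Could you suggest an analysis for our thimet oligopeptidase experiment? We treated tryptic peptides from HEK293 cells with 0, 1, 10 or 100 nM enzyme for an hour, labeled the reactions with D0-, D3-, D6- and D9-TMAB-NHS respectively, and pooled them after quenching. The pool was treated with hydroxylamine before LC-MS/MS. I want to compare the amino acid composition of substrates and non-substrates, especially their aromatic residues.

Filter both groups before comparing them, or reagent chemistry may pass for an aromatic preference. Contaminants in individual TMAB-NHS preparations can iodinate Tyr and His and cyanylate Cys, lowering a channel without any cleavage. Your hydroxylamine removes tag esters from Tyr but leaves iodine attached.

First, repeat the search with variable monoiodination (+125.897 Da) and diiodination (+251.793 Da) on Tyr and His, and cyanylation (+24.995 Da) on Cys.

Next, and most importantly, discard every sequence containing those residues from substrates, non-substrates and products alike. Its ordinary, unmodified peak is the one that loses material, so that must go too. Roughly half the library may be removed.

Then calculate 1 − D9/D0. Treat at least 60% as good cleavage and 20–60% as weak, if D3 and D6 support the trend. Repeat with the tag order reversed to confirm that losses track enzyme concentration.

You can still assess Phe and Trp. Describe Tyr, His and Cys as untested, and examine Tyr with unlabeled synthetic substrates if it is central to your question.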